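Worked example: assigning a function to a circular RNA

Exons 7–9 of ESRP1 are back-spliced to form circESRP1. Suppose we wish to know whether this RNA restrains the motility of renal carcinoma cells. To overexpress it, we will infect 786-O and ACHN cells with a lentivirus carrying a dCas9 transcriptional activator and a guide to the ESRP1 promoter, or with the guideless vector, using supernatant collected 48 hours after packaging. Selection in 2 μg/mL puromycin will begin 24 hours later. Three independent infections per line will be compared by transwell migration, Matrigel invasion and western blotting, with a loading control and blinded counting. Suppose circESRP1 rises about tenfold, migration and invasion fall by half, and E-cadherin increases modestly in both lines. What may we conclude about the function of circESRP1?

The comparison isolates circESRP1 only if the circle is the sole relevant difference between guided and guideless cells. Infection, puromycin selection and dCas9 expression are shared, so their effects should largely cancel. Activation of the ESRP1 promoter is not shared, and it does more than produce the circle.

The activator increases transcription of the whole ESRP1 precursor, from which both the circle and the linear mRNA are spliced. Nothing in this design favours back-splicing of exons 7–9. For the circle to rise tenfold alone, almost all the extra transcription would have to avoid producing functional mRNA, which is implausible. Linear ESRP1 mRNA will very probably rise substantially too, and ESRP1 protein with it.

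That matters because ESRP1 is a major regulator of epithelial splicing, acting on transcripts including CD44, FGFR2, ENAH and CTNND1. Raising it in mesenchymal-like carcinoma cells can reduce motility and promote epithelial features. Even a severalfold increase could plausibly account for the halved migration and invasion and the modest gain in E-cadherin. Agreement across infections and between the two lines cannot separate these explanations, since the same coupling operates in each. A second promoter guide would address off-target activation but would retain this problem.

The result would show that activating the ESRP1 locus reduces migration and invasion and raises E-cadherin. It would not establish a function for circESRP1, and increased ESRP1 protein is the likelier explanation. Linear mRNA should be measured with primers outside exons 7–9, together with the protein. The circle should then be expressed from a circularisation vector, compared with a matched construct that cannot circularise, and checked for unchanged ESRP1 protein. In the activated cells, a knockdown directed at the back-splice junction can be compared with one specific to the linear transcript. Only a phenotype that follows the circle in these tests can be assigned to it.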